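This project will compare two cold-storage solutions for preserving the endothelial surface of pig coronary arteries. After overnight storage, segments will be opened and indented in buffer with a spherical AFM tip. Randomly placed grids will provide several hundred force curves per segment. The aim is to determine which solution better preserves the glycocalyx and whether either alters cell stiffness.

Sites will be classified before solutions are compared. Excised vessels can carry bare patches, where depth-dependent stiffening produces a spurious short brush and an inflated modulus. Pooled summaries would confuse loss of coated area with thinning.

Every curve, including those without a modulus plateau, will receive shallow and deep Hertz fits and a provisional brush fit for length L and grafting density N. A two-component Gaussian mixture on log L and log deep modulus, run from many random starts, will assign sites as covered (long, soft) or bare (short, stiff).

The two primary outcomes per pig and solution will be covered fraction and geometric mean L at covered sites. Bare-site L and N will be discarded. Cell stiffness will be reported by class, using deep moduli for covered sites and shallow moduli for bare ones.

Because the approach rests on limited mouse evidence without staining confirmation, we will require distinct clusters that form spatial patches. Partial hyaluronidase digestion of spare tissue should enlarge the bare class while leaving cluster centers similar.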